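Skimming the diatom work, I would have taken a blank enzyme assay to mean that the algae secreted no sulfated mannan, a sugar polymer. Yet concentrated, desalted medium can contain it and give nothing until purified further, possibly because other retained polymers inhibit the enzymes. More generally, an enzyme meets everything that arrives with its target.

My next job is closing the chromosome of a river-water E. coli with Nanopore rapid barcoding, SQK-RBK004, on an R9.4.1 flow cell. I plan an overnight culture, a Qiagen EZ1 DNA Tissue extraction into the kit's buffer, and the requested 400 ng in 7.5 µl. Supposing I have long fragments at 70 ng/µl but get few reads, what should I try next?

My instinct would be to add more, but this extract already fills most of the sample volume, and any inhibitor rises with it. The transposase corresponds to the digesting enzymes, and the 5.7 µl of elution buffer to the unwanted polymers. Topping up could weaken the library further and make me discard good DNA.

Unlike the mannan, my sample may need no purification. EZ1 eluate reportedly inhibits this preparation above 2 µl, possibly through sodium azide, although neither limit nor cause is confirmed. About 125 ng can still close a bacterial chromosome. I would therefore repeat with 2 µl of extract and 5.5 µl of water, accept 140 ng, and look for at least 50× coverage.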